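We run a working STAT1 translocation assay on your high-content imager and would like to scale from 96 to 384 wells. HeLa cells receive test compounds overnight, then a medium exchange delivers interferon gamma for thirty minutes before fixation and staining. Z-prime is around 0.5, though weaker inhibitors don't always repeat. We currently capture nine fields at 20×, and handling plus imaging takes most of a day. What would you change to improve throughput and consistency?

I would first replace the medium exchange with a direct addition of concentrated interferon gamma, then cut the number of fields. Unless you already replenish the compounds, the exchange washes them out just before stimulation, letting reversible inhibitors lose their effect. That is my best bet for the inconsistent weak hits.

- Seed about 2,000 cells in 40 µL per well as a starting point, aiming for 70 to 80% confluence at fixation. Rest plates at room temperature for 30 minutes to reduce edge effects, and keep DMSO constant at 0.5% or less.
- Add 10 µL of prewarmed 5× interferon gamma with a dispenser. Titrate it in the new format and use roughly the EC80, since a saturating dose hides weak inhibition.
- Fix by adding concentrated formaldehyde directly to 4% final, in the same order and at the same pace as stimulation. Stagger plates so that each gets thirty minutes.
- Use an automated washer with gentle dispensing and a small residual volume. Combine the nuclear stain with the secondary antibody to save a step.
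- Try one or two fields at 10×, each covering about four times the area of a 20× field. Around 500 cells per well is usually plenty, and reanalyzing subsets of your existing fields will show how few you need. If segmentation suffers, use three or four fields at 20×.
- Include at least 16 wells each of stimulated DMSO and unstimulated controls, plus 1 µM ruxolitinib and a partially inhibiting dose. Flag wells with low cell counts, since overnight toxicity can mimic inhibition.

Before scaling up, run a pilot on two separate days comparing medium exchange with direct addition, using dose responses of several unreliable inhibitors. Judge it on their reproducibility as well as Z-prime, which only reflects the extremes. If the exchange proves necessary, include compound in the stimulation medium. If weak hits still vary, screen in duplicate on separate plates.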